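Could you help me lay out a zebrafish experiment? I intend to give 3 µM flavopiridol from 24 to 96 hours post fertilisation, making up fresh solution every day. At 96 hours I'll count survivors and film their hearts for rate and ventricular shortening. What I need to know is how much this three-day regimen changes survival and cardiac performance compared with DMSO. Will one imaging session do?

Yes, one session will do. Timing causes trouble when someone treats a late sample as "Cdk9 inhibited" to deduce gene regulation, since polymerase II Ser2 phosphorylation comes back during this regimen and the gata4 response reverses. You are asking what the regimen does overall, and any recovery is part of that outcome.

Randomise embryos from several clutches into replicate drug and DMSO dishes, keeping density and solvent concentration equal. Change both solutions on the same schedule, and record deaths as you remove them.

At 96 hours, calculate survival as the number alive divided by the starting number. Film survivors at a constant temperature with identical mounting and anaesthesia, alternating between groups. Have someone unaware of treatment count beats and measure ventricular diameters. Fractional shortening is diastolic minus systolic diameter, all divided by diastolic diameter.

Estimate the differences from DMSO with confidence intervals, accounting for dish and clutch. Present survival, together with heart function among survivors, as the net effect of three days of flavopiridol.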